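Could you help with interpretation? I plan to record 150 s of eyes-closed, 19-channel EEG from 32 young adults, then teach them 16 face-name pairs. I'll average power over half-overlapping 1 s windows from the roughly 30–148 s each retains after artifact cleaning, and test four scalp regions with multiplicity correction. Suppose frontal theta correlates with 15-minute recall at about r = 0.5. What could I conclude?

The step most likely to do something beyond its intended job is artifact cleaning, since it leaves some people with five times as much data as others. Restless participants might both lose more data and remember less. However, averaged power does not systematically grow or shrink with the number of windows. Even 30 s gives roughly 59 overlapping windows, enough for a theta estimate with an error of very roughly 10–15%, whereas people commonly differ severalfold. That extra noise would tend to weaken a correlation slightly.

Cleaning could also leave some eye movement behind, adding slow frontal power. For this or retained duration to explain r = 0.5 entirely, it would need to correlate at about 0.7 with both theta and recall, or more strongly still with one of them. That is unlikely in cleaned, eyes-closed recordings from young adults. Adjusting for retained seconds is an easy check, and I would expect little change.

You could conclude that, in this sample, people with higher resting frontal theta before learning recalled more face-name pairs 15 minutes later. With 32 people, r = 0.5 gives p of about 0.004, or about 0.015 after correcting for four regions. The 95% interval is roughly 0.2 to 0.7, so the strength is uncertain. The association would stand, though it would not show that theta causes better memory, separate learning from retention, or establish frontal specificity without a direct comparison between regions.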